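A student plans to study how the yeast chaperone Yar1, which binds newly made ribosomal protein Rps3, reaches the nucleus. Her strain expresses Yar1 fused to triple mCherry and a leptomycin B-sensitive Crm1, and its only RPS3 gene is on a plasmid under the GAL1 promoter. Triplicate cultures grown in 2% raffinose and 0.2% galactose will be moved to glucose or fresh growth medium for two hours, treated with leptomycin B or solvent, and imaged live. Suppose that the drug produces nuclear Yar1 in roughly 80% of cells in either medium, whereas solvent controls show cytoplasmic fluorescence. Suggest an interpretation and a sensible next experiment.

Nuclear fluorescence after leptomycin B reports tagged protein that enters the nucleus and normally depends on Crm1 to leave. If Yar1 needed new Rps3 for entry, an effective shut-off should leave it cytoplasmic despite the drug. Could something else give the nuclear signal? The fusion is roughly 100 kDa, so passive entry should be slow, and cleaved mCherry would not accumulate in response to Crm1 inhibition. The solvent controls also show that depletion alone does not trap Yar1.

Residual Rps3 synthesis deserves more thought. Glucose represses GAL1 within minutes, however, and two hours spans several typical transcript half-lives, probably leaving a few percent of the original synthesis or less. Existing Rps3 is largely held in ribosomes and unavailable as a carrier. A trickle would have to deliver enough Yar1 to match fully induced cultures, although each carrier is consumed by assembly and the drug traps its passenger. A strong dependence should therefore have reduced the response markedly. The percentage of positive cells can saturate, though, so a partial slowing could be hidden.

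The likeliest interpretation is that Yar1 shuttles, leaves through a Crm1-dependent route, and can enter without newly made Rps3. This does not exclude joint import normally. A sensible next experiment is to measure nuclear-to-cytoplasmic intensity every few minutes after drug addition in both media, confirming shut-off by RPS3 mRNA, since total Rps3 protein will persist. Matching initial rates would show that Rps3 contributes little, and conditional importin mutants could then identify the entry route.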